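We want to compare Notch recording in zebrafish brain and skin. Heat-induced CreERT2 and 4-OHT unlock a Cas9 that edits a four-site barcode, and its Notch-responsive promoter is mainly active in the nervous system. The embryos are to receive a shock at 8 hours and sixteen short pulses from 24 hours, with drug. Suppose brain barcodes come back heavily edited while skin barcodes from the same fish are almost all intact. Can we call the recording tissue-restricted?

An edit requires both that Cas9 be unlocked and that its promoter be active. An intact barcode can therefore reflect a failure of either step. After a single shock, the first explanation is a serious concern, because most barcodes stay unedited even in brain.

Here, however, the fish receive the full cycling schedule, and their heavily edited brains show that induction worked. That leaves promoter activity, which is mainly neural, so nearly intact skin is what we should expect. Report the recording as tissue-restricted, with no further heat treatment.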